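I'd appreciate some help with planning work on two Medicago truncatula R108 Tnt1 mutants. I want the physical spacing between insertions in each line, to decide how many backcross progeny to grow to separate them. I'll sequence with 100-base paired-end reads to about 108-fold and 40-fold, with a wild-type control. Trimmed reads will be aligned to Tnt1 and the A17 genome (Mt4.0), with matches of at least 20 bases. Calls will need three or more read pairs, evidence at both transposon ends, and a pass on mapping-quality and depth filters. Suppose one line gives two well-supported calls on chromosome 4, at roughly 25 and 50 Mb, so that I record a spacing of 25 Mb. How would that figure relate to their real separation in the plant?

Your depth and filters should identify the flanking sequences reliably, but the coordinates describe where those sequences lie in A17. Subtracting them gives a distance in R108 only if the two genotypes have the same chromosome arrangement across the interval.

On chromosome 4, they do not. A17 carries a reciprocal translocation between the long arms of chromosomes 4 and 8, relative to R108 and most other accessions. The breakpoint on A17 chromosome 4 lies at roughly 37–40 Mb, between your two calls. The sequence at 25 Mb should therefore be on chromosome 4 in R108, while the sequence at 50 Mb should be on chromosome 8. Neither the mapping-quality filters nor the wild-type control will flag this, because each flank still aligns well locally. Realign the flanks to a chromosome-scale R108 assembly to confirm their positions, and use that assembly for both lines.

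For planning, expect independent assortment. If you cross a plant heterozygous for both insertions to wild-type R108, about a quarter of the progeny will carry the one you want without the other. Eleven plants give about a 95% chance of finding at least one, and sixteen give about 99%. You will need more to remove additional insertions at the same time.

The 25 Mb figure thus corresponds to no real spacing in your plant. The two insertions are almost certainly on different chromosomes and should be treated as unlinked.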